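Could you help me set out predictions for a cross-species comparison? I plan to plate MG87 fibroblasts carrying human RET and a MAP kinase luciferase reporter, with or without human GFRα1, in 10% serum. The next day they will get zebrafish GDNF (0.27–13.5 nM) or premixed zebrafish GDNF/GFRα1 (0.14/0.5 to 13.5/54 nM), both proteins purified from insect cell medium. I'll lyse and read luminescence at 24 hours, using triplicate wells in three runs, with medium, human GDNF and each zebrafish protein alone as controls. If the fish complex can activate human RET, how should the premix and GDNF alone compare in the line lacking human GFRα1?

Let's start with how the signal gets in. GDNF does not activate RET appreciably by itself. It first binds GFRα1, and that complex brings two RET molecules together. GFRα1 need not be anchored in the membrane, so we can supply it as a soluble protein.

Could GDNF alone find a co-receptor anyway, from the fibroblasts or the serum? We would need enough to rival the nanomolar GFRα1 we are adding. That is unlikely for these cells in 10% serum, and our GDNF-only wells would reveal it.

Could the premix fall apart on dilution? At the lowest doses, some probably will, and a soluble co-receptor lacks the advantage of being concentrated at the membrane. But we have roughly fourfold excess GFRα1, reaching 54 nM, and RET binding stabilizes the complex. That should affect where the curve rises without abolishing it.

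So, in the line lacking human GFRα1, we predict a dose-dependent rise in luminescence with the premix, possibly reaching a plateau, while zebrafish GDNF alone stays near the medium baseline. Zebrafish GFRα1 alone and human GDNF alone should also stay near baseline. Human GDNF should activate the line carrying human GFRα1, confirming that the assay works.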